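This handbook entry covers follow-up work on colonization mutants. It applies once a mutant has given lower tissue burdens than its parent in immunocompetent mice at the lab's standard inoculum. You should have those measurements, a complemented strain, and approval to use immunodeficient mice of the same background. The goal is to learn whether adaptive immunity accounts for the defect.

1. Pilot parent and mutant in immunodeficient mice at the standard dose and at least one dose tenfold lower. This step matters most, because a permissive host can let a defective strain catch up and make its gene look like an immune evasion factor. For intradermal Borrelia work, begin with 10^4 and 10^3. Establish doses anew elsewhere, since the evidence is limited to one system. If the standard dose already separates the strains in this host, persistence can be shown without going lower.

2. Pick a dose that separates the strains while giving reliable parent infection well above the detection limit. A failing parent leaves nothing to compare against. If no dose separates them, record the range covered.

3. Repeat in about ten fresh animals per group, including the complemented strain. New animals guard against a lucky pilot, and complementation links the defect to the gene.

4. To measure immunity's contribution, infect both hosts at identical doses. Compute gap = mean log10 parent burden − mean log10 mutant burden, and test the strain-by-host interaction at each dose. Unequal doses confound host with inoculum. An undetectable mutant makes the gap a lower bound.

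5. Sample the inoculation site in normal mice around day three, and measure antibodies later. A deficit that precedes adaptive responses points to another cause, and absent seroconversion suggests that infection never took hold.

6. Interpret dose and timing together. A defect in immunodeficient mice shows an independent function, such as attachment or innate resistance, although adaptive evasion may also occur. Immune dependence is credible when the strains remain equivalent near the parent's infectious threshold and the defect in normal mice arrives with the adaptive response.

7. Report all doses, because the conclusion can change with the inoculum. Describe a match at one dose only as "no difference detected at this dose."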